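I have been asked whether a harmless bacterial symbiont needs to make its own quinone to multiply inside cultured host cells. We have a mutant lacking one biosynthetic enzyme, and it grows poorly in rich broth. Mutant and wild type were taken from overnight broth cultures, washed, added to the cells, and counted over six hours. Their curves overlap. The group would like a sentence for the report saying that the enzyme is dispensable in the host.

I first need to know what the bacteria brought with them. Broth can supply quinone, washing leaves it in the membrane, and each molecule is reused. A starting content Q supports about log2(Q/Qmin) doublings, where Qmin is the minimum needed inside the host. An eightfold excess buys three doublings, which could fill our six hours. Poor growth in broth does not exclude this, because demand may be higher there.

I will check the requirement in defined medium and find a quinone dose that limits yield but preserves viability. Both strains will be precultured at that dose and at an ample one, then assayed with and without a separately titrated add-back. I will calculate log2(final count/count after entry), score entry separately, and sample longer to catch a plateau.

If only the depleted mutant fails and add-back rescues it, carryover probably hid the requirement. If it keeps pace over many generations, I can write "dispensable." Evidence for this masking is narrow, so I must test it here. Meanwhile, I can report only that broth-grown cells showed no defect within six hours.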